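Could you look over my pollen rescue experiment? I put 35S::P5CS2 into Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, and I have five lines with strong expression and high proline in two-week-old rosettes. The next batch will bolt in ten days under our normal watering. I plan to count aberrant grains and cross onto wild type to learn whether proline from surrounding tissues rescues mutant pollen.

Add a mild salt treatment. In this background, 35S-driven P5CS can apparently be silenced around flowering, and proline falls to mutant levels even in lines with excellent rosettes. Plain watering then favors a false negative, and discarding affected lines could cost you all five.

1. Grow wild type, untransformed mutant and each transgenic line, both with and without salt.
2. From the onset of flowering until the experiment ends, water the treated groups twice a week with 100 mM NaCl (5.84 g per liter).
3. Measure free proline in at least three inflorescence samples per group, and ideally in stage 9–10 anthers and pollen separately. Salted transgenics should approach unstressed wild type and clearly exceed salted mutants, the essential comparison because salt induces native P5CS1. Otherwise, a failed rescue tells you nothing.
4. Score only flowers that developed during treatment. Lower the dose if salted wild-type pollen looks abnormal.
5. Use a 35S::GUS reporter to check that salt has not changed where the promoter is active.
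6. Count aberrant grains, then pollinate wild-type pistils and genotype the offspring for p5cs2. Without rescue, expect nearly half the grains to be aberrant and almost no transmission. Full rescue means nearly all normal grains and 50% transmission.

Restored floral proline may still fail to reach the pollen. Include pollen-specific P5CS as a positive control, and test a tapetum driver, which can rescue partially, before generalizing about surrounding tissues.

The evidence for this regime comes from one group, and neither its mechanism nor the best dose is established, so let step 3 decide whether it worked in your lines. You can omit salt if floral expression and proline prove to stay high without it.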